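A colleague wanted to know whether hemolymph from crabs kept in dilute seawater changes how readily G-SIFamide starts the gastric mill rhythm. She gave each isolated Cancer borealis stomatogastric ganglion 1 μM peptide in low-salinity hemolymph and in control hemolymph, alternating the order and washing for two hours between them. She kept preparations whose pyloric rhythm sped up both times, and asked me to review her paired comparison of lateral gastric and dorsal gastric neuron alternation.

Her second applications cannot answer the question. One dose of this peptide in hemolymph suppresses later gastric mill activation for hours, yet pyloric acceleration survives, so her check passes desensitized ganglia. Alternating the order only shrinks any salinity effect.

She should keep each ganglion's first application, compare the two groups unpaired, and randomize additional ganglia to one hemolymph each. She should also rescore using inferior cardiac neuron bursts of at least one second, with pyloric interruptions and coordinated gastric neuron firing. Dorsal gastric timing varies too much to require alternation.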